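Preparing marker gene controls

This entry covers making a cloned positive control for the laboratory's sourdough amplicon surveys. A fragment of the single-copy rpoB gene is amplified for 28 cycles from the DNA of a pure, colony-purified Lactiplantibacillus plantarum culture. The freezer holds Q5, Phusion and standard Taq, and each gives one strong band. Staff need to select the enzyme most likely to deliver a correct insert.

Enzymes are usually chosen by fidelity, a rule that fails for mixed communities because it ignores chimeras formed between related templates. Here the rule holds.

1. Use the pure culture's DNA. Its single rpoB sequence offers unfinished strands no different relative to prime on, so no chimera comparison is needed.
2. Amplify with Q5 or Phusion, because misincorporation is the error that matters and both make far less of it than Taq.
3. Clone the product and sequence the insert before storing it, because even proofreading enzymes occasionally miscopy a base.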